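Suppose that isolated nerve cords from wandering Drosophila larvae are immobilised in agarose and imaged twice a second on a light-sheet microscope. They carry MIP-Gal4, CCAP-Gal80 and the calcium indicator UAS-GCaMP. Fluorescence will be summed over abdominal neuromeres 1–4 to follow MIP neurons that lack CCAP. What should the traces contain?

Movement, the usual worry in calcium imaging, matters little in an isolated, immobilised cord. More important is that the signal is assigned to one population because another is presumed to be switched off. Suppression often leaves a remainder, which a pooled measurement silently absorbs. The Y512A mutant of the CLC-0 chloride channel supposedly keeps its slow gate open, yet that gate still shuts, and its brief closures get attributed to the fast gate.

Here, incompletely repressed CCAP cells could have their activity credited to their neighbours, so the traces may be a mixture.

With MIP-Gal4, CCAP-Gal80 leaves reporter expression in these segments, whereas Burs-Gal80 and Pburs-Gal80, made from the co-expressed bursicon genes, suppress it. Whether the residue gives appreciable calcium signals needs checking. Substitute Pburs-Gal80, and stain cords of both genotypes for CCAP and, with anti-GFP, for the indicator. Sum the fluorescence only once the CCAP cells of neuromeres 1–4 are unlabelled and the other MIP cells remain bright.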